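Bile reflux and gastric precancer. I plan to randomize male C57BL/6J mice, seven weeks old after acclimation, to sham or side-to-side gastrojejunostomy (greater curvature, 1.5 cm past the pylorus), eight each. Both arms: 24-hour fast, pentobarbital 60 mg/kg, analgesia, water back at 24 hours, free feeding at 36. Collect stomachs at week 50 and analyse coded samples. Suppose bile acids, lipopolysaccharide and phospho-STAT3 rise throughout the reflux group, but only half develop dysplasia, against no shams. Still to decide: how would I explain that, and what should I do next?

I would read this as reflux creating an inflammatory environment that promotes dysplasia, with only some mice progressing by week 50. Next I should test whether STAT3 is required for that progression.

Dysplasia depends on chance cellular changes accumulating over time, so partial incidence is ordinary even in inbred mice. Reflux dose and microbiota may also vary. Four of eight against none is suggestive but imprecise (two-sided Fisher's p is about 0.08).

Could altered nutrition explain it? Both arms share the fast, and a side-to-side join this proximal preserves the stomach and bypasses very little intestine. Any postoperative weight dip should be brief relative to 50 weeks, and modestly reduced intake tends to restrain neoplasia, so it is a poor explanation for these lesions.

I will first compare marker levels with lesion grade in the coded samples, treating this as exploratory. Then I will randomize a larger reflux cohort to STAT3 inhibition or vehicle, alongside shams. Less dysplasia despite similarly raised bile acids and lipopolysaccharide would support STAT3 as a mediator.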